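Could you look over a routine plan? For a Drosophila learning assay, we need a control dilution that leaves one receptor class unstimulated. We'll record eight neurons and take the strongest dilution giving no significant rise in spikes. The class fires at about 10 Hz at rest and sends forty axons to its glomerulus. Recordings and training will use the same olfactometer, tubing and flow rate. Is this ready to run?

The usual concern is that nominal dilutions differ between rigs, but your shared delivery system covers that. I'm more interested in your certifying silence cell by cell when the next stage listens to dozens at once. Random variation tends to average away across inputs, while a common nudge survives.

Your rule picks the dilution just below visible spiking, exactly where forty axons might still deliver a usable message. The control flies could be smelling the odor, which could shrink the contrast with your trained group.

Add an imaging step first, because terminals can show calcium responses when single-neuron recordings show none. Pooling is the likely reason, though the evidence is too limited to say how much further you must dilute. Image the labeled glomerulus as one region in about seven flies, averaging repeats of solvent and of dilutions bracketing your candidate. Choose one well below where the dose-dependent signal meets solvent, and check it in projection neurons if possible. Should you later ask whether training changes receptor sensitivity, collect spike dose-response curves too, as calcium and firing can diverge.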